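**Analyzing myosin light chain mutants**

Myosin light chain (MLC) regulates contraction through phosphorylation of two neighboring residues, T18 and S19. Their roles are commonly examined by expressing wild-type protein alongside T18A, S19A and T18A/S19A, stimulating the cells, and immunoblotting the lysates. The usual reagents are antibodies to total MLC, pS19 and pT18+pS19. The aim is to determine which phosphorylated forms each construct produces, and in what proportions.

An antibody's designation does not guarantee its behavior toward a mutated epitope. Although either substitution might be expected to eliminate binding of the pT18+pS19 antibody Cell Signaling #3674, **it detects both wild type and S19A on blots of stimulated cells, leaving only T18A and T18A/S19A negative**. The S19A band represents protein phosphorylated solely at T18, a site that kinases such as Rho-kinase can modify without S19. A pS19 antibody detects wild type and T18A.

Native lysates conceal this property, since #3674 recognizes only their di-phosphorylated band. The probable reason is that binding relies chiefly on pT18, which is scarce in native mono-phosphorylated MLC. Conventional SDS-PAGE cannot expose the error because all forms run together. The following procedure assigns the bands.

1. Probe resting and stimulated samples of every construct with all three antibodies. For thrombin-treated endothelium, sample near the three-minute peak of di-phosphorylation.
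2. Identify endogenous MLC with a vector control. Its level can fall upon overexpression, so it makes a poor internal standard.
3. Resolve the lysates on 10% gels supplemented with 30 μM Phos-tag and 60 μM MnCl2. Each added phosphate slows migration, producing three bands.
4. Equilibrate the gels for 30 minutes in transfer buffer with 2 mM EDTA and for 15 minutes without EDTA, then transfer.
5. Apply each antibody to a parallel blot. Verify that the S19A signal is in the mono-phosphorylated band and that the double mutant is negative with both phospho-antibodies. Tagged mutants require an identically tagged wild-type reference.
6. From the total-MLC densities, calculate the fraction with n phosphates as Dn / (D0 + D1 + D2).

Specificity must be established for every mutant and technique. In immunofluorescence, the same antibody gives almost no S19A staining, so a negative image cannot exclude pT18.

The pattern is documented for one antibody in porcine aortic endothelial cells and says nothing about relative intensity. Other antibodies and stimuli need retesting, particularly where the active kinase acts poorly on T18.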